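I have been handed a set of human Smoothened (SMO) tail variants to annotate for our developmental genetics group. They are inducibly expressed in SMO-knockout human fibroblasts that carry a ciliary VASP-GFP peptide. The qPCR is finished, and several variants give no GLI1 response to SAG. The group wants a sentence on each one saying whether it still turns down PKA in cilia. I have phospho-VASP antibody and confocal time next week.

My first impulse is to label every GLI1 failure as high PKA, but that could be wrong by the entire distance between knockout and rescue. The mouse mutant W622A/R632A/R633A (WRR) loses transcription and still lowers this reporter. I therefore need two predictions and two measurements per variant.

My control for weakened suppression should be A635S, which is meant to turn the pseudosubstrate into something PKA phosphorylates and releases. I will not require it to match the knockout.

1. I will align mouse and human SMO and build the equivalents of both mutants. Support for their behavior is slim and inconsistent across labs, so I must check them against knockout and wild type in these cells.
2. I will adjust induction until ciliary SMO is comparable, since an abundant weak variant might look normal.
3. I will apply 100 nM SAG for 24 hours and repeat the GLI1 qPCR on matched wells. Coverslips will then get 100 nM forskolin for 15 minutes. I will tune that dose to a midrange signal and make sure H89 blocks it.
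4. After staining, I will segment GFP-positive cilia in sum projections and grow the masks by roughly ten pixels to define background rings. My ratio is (ciliary phospho-VASP mean − its ring mean) / (ciliary GFP mean − its ring mean). I will compare the averages from biological replicates.
5. Wherever suppression remains, I will probe Gαi/o involvement with pertussis toxin at 100 ng/mL for 16 hours, using loss of SSTR3-mediated suppression to show that it worked.

Each annotation will state both outcomes. For a variant resembling WRR, I will write that it lowers the ciliary reporter, fails to induce GLI1, and has undetermined PKA binding. A SAG dose series might uncover a subtle defect, but that idea is untested for WRR.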